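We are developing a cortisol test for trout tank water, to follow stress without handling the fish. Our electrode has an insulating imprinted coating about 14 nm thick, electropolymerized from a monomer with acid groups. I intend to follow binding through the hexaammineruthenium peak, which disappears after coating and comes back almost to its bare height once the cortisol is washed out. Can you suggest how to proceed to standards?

Hold the standards for now. That nearly complete recovery suggests the washed coating hardly impedes hexaammineruthenium, so captured cortisol may go unseen. Try ferricyanide, whose smaller signal on an anionic coating reflects the hindrance you need. Your chemistry may rank probes differently, so measure both on bare, coated, washed (I₀) and cortisol-incubated (I) electrodes, including non-imprinted ones. Keep the probe with a strong (I₀ − I)/I₀ and the best margin over those controls. If ferricyanide also recovers fully, suspect film damage and wash more gently.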